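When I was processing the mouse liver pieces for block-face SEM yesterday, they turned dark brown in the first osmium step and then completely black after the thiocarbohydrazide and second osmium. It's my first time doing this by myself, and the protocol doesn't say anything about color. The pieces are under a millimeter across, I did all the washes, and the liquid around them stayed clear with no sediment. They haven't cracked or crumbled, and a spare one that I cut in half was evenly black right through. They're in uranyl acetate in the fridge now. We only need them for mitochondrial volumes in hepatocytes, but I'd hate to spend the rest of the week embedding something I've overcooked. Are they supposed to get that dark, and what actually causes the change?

Yes, they're supposed to get that dark. Brown after the first osmium and jet black after the second is just what this protocol should produce, and nothing you describe suggests overcooking.

The color comes from osmium building up in the tissue:

- In the first step, osmium tetroxide reacts mainly with unsaturated lipids and is reduced to dark compounds that stay in the membranes. Liver is packed with membranes, so it darkens strongly.
- Thiocarbohydrazide binds to that osmium and acts as a bridge, providing sites for more to attach.
- The second osmium deposits on those sites, turning the tissue black. This extra metal gives you strong membrane contrast and helps reduce charging in the SEM.

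Cutting the spare piece was the right check. The usual failure is poor penetration, which leaves a pale core, and yours was evenly black. The clear liquid suggests that your washes removed the free thiocarbohydrazide, which would otherwise precipitate with the osmium, and the lack of cracking is another good sign.

Carry on with your protocol. After overnight uranyl acetate, that usually means five three-minute water washes, lead aspartate for 30 minutes at 60 °C, more washes, and then dehydration and resin. The pieces will stay black throughout. Even well-stained tissue is somewhat brittle, so move them with a wide-bore plastic pipette rather than forceps, and keep them covered with liquid during solvent changes.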